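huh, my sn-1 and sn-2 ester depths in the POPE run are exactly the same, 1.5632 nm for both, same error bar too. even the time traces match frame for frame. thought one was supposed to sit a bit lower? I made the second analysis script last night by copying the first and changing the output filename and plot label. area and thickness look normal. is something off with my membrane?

Your membrane is almost certainly fine, and both scripts are measuring the same atoms. If you changed only the output filename and plot label, the copy still has the original atom selection. Two different esters could have similar average depths, but they would never fluctuate identically frame for frame.

I'd go through it in this order:

1. Change the selection in the second script. With CHARMM36 or Slipids naming, the sn-1 carbonyl carbon is C31 and the sn-2 is C21, with carbonyl oxygens O32 and O22, respectively. That numbering is easy to get backward, so check the first script against your topology too. If you select by index group, change the group and confirm what it contains.

2. Print the atom count and the first few names and indices from each selection. With one carbon per ester, each count should equal the number of POPE molecules you're analyzing, and the two sets should share no indices.

3. Rerun both analyses into fresh files and compare the raw numbers. If the files differ but the plots still match, the plotting step is loading the first file. If the files still match, look for a hardcoded selection or reused variable farther down.

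4. If it remains unclear, bypass the scripts and calculate both depths for one frame directly from the z coordinates. That tells you which ester the 1.5632 nm trace belongs to.

You remembered correctly that one sits lower. The sn-1 carbonyl is usually slightly closer to the bilayer center, by around 0.1 nm or less, though the distributions overlap heavily. To resolve that small offset, take the difference between the two depths in each frame and block average it, which cancels much of the shared thickness fluctuation.

There's no need to rerun the simulation. While you're editing, merge the scripts into one that takes the atom name as an argument and builds the filename and label from it, so they always agree.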